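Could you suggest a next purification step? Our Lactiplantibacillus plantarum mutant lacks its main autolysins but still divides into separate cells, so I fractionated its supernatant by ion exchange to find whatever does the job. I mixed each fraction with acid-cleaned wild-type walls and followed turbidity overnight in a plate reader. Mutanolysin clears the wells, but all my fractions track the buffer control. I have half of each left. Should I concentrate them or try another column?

Change what is in the wells before spending those fractions. Turbidity falls as particles disintegrate, and a tightly cross-linked wall may survive a minor enzyme's cuts. Your acid treatment may also have removed polymers that the enzyme requires.

The priority is a less cross-linked mutant in your own background, perhaps one deficient in a class A penicillin-binding protein. Accept it only if its muropeptide profile shows a higher ratio of monomers to oligomers. Walls from another strain might be even harder to digest.

Collect mutant and parent near OD600 0.3, then wash and autoclave them. Extract half of each with trichloroacetic acid and wash well. You need both halves, since extraction helps some enzymes and silences others. Match starting turbidities, test your fractions on all four suspensions, and subtract each suspension's buffer-only decline.

This extrapolates from gel detection of a single enzyme, so let the parental wells show whether it helps. Identify proteins in active fractions by mass spectrometry, then verify by deletion and complementation. Flat curves would still leave the question open.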